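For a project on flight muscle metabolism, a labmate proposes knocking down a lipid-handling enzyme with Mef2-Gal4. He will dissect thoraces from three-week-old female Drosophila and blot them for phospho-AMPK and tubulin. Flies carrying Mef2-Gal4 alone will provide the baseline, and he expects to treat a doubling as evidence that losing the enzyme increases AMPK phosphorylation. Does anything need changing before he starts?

The baseline needs attention, because his knockdown flies will differ from it in two ways: they have less enzyme, and they express a hairpin. In the heads of young adult males with nSyb-Gal4, expressing a hairpin with no fly target is sufficient to double or triple phospho-AMPK. That is as large as the change he hopes to see. Whether the same happens with a muscle driver, in thoraces or in older females is unsettled, so he cannot assume his preparation escapes it.

The place to start is Mef2-Gal4 crossed to a non-targeting hairpin in a matching background. As a check, he should blot about six independent thorax samples each from that cross and from driver-only flies, using females of the planned age. Adding driven UAS-lacZ will show whether a transgene without a hairpin shifts the signal too.

In the main experiment, he should keep the driver-only flies, include undriven ones, and run the non-targeting cross beside the knockdown. He should credit the enzyme only for a signal that clearly surpasses that driven hairpin control.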